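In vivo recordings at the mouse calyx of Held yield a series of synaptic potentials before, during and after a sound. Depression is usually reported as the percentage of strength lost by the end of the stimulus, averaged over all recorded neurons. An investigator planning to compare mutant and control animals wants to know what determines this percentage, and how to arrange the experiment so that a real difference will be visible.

Begin with a balance. Each spike spends a fraction f of the available resources, and spent resources return with time constant τ. Spending equals recovery when strength, relative to full rest, is 1/(1 + k × rate), where k = fτ.

This synapse fires even in silence. Sound therefore moves it from a spontaneous rate S to a driven rate D, and the observed fractional loss is:

loss = 1 − (1 + kS)/(1 + kD) = k(D − S)/(1 + kD).

Every increase in S subtracts from the signal, which has two consequences.

First, choose animals with low S, namely C57BL/6J aged 30–60 days. In 129S2 × C57BL/6J hybrids, S is roughly doubled and little loss is visible, probably because much has already occurred. Support for this strain difference is modest, so measure S and loss in a pilot.

Second, a grand average dilutes informative cells with busy ones. Analyze cells below 20 Hz separately, and plan to record two to three times as many cells as you need in that group. Check that S and D match across genotypes, since higher S alone imitates reduced depression.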